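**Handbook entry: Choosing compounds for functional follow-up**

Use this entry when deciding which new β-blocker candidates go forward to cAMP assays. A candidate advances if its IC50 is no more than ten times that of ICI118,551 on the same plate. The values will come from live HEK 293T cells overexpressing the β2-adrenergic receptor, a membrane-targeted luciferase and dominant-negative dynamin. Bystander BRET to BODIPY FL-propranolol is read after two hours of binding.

The signal reflects how much tracer lies near the membrane luciferase. At room temperature, low ICI118,551 concentrations raise it in these cells despite the dynamin block, distorting the reference for every candidate.

1. Incubate all compounds with 300 nM tracer for two hours on ice, which restores a regular reference curve.
2. Add 5 μM native coelenterazine and read at 27 °C to obtain 530/480 ratios.
3. Fit one-site curves, expecting roughly 10 nM for ICI118,551.
4. Because cold alters affinity, apply the tenfold cutoff between values from the same iced plate.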